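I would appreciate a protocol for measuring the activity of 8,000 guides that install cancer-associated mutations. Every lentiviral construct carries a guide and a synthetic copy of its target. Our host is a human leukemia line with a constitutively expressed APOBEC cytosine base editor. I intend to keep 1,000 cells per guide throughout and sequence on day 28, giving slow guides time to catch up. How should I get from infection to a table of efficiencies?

Move your measurement to about days 10–17 and pool several harvests. In this kind of culture, average C-to-T editing falls and replicates agree less from about three weeks after infection, so day 28 is a poor endpoint. Although an edit is permanent, the edited fraction also depends on which cells multiply. Your 1,000-fold coverage limits drift without stopping selection.

The cause could be editor toxicity, or subclones with weak editor expression expanding for unrelated reasons. The following plan works in both cases.

1. Perform two separate library infections, and keep each above its starting coverage at every split.
2. Freeze a pellet from each culture every three or four days, making sure to include days 10, 14 and 17.
3. Amplify and sequence the integrated cassettes. Count edited and total reads for every guide in every sample.
4. For each harvest, calculate mean editing and the correlation between replicates at target positions 4–8. Correlate the days with one another as well. Expect days 10–17 to match closely.
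5. Exclude late harvests where editing or agreement falls. This step matters most, because adding every timepoint for extra depth brings your least reproducible data back in.
6. Remove guides with fewer than 100 reads in any sample.
7. Within each replicate, sum each guide's edited reads across the stable days, and do the same for its total reads.
8. Correlate the two pooled replicates, expecting roughly 0.9. Do this before merging them, since successive harvests of one flask are not independent replicates.
9. Add the replicates' counts and divide edited reads by total reads.

Put harvests on days 10, 14 and 17 in your calendar, and build the efficiency table from that pooled window without day 28.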